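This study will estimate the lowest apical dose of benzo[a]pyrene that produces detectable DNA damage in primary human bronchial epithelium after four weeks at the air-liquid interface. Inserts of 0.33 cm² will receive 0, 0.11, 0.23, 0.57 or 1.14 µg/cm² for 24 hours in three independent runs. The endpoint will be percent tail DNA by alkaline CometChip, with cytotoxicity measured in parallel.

The primary analysis will use cultures given 0.25 mM hydroxyurea and 2.5 µM cytarabine basally for the entire exposure. These inhibitors hold excision repair intermediates open as measurable breaks. We will not use the fourfold higher monolayer concentrations, which raise vehicle damage in this model and would inflate the baseline for every comparison. Nor will we omit inhibitors, because this whole dose range would then appear negative.

The insert will be the experimental unit, summarized by its median tail DNA. Each dose will be compared with same-run controls receiving identical inhibitors and 25 µL of buffered saline with 0.5% DMSO. We expect controls near 20%, but some runs will be higher, so run will enter the model as a block. Dunnett's test will adjust for multiple doses.

We anticipate an increase from about 0.57 µg/cm² and no clear change at the lower doses. Because 1.14 µg/cm² is cytotoxic with inhibitors, it will not support a positive call alone. We will report the lowest noncytotoxic dose that significantly exceeds its matched control.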